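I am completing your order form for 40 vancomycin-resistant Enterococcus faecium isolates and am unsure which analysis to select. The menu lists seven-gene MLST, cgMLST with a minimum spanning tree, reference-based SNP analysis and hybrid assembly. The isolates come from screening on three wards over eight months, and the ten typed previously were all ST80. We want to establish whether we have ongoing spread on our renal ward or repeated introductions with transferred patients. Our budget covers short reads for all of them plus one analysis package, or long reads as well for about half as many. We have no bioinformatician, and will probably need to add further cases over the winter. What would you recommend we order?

We recommend short reads for all 40 isolates, with the cgMLST and minimum spanning tree package. It compares about 1,400 genes, so it can usually separate unrelated ST80 strains, and you can read the results without a bioinformatician. Winter cases can be added under the same scheme.

Seven-gene MLST would mostly return ST80 again. SNP analysis can resolve a tight cluster further, but needs a close reference and careful handling of recombination, and can be run later on the same reads. Hybrid assembly becomes worthwhile if you suspect a resistance plasmid is moving between strains, but halving your numbers now would lose links between patients.

Please include each isolate's sampling date and ward, and request the allele distance table and raw reads with the tree. You will also need admission dates, ward moves, referring hospitals and previous negative screens to interpret the results:

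- Spread on the renal ward is likely when isolates are within about three alleles and patients had overlapping stays, especially after a negative admission screen. Close matches without overlap suggest missed carriers or contaminated equipment or rooms.
- Repeated introductions are likely when isolates differ by more than about 20 alleles, particularly if patients were positive within 48 hours of arrival.
- Intermediate distances need judging against patient movements, and are where SNP analysis may help most.

These figures are guides. Closely related ST80 strains circulate between hospitals, so matching patients who were positive on arrival may have acquired it at the same referring unit. A minimum spanning tree shows only similarity, so if your conclusion rests on a few close matches, use a follow-up SNP tree to check that the renal isolates form their own branch. Check shared dialysis sessions too, as ward records often miss them.

If the ten previously typed isolates were genome sequenced, send us those reads, as they may not need repeating. Over the winter, freeze the first isolate from each new patient and request a cumulative comparison using the same scheme and software. Monthly batches are reasonable, or sooner if cases rise.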